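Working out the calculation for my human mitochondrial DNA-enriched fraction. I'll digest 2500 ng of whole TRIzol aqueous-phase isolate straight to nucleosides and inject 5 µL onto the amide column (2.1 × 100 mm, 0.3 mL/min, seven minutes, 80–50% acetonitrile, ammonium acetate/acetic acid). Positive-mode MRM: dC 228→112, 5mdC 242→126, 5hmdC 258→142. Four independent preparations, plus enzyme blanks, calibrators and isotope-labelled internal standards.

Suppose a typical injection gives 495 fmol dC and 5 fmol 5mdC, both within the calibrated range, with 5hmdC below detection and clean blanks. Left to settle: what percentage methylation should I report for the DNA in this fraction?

The main difference between sample and calibrators is RNA. The 500 fmol of deoxycytidine species represents roughly 0.7 ng DNA per injection, so ribonucleosides will dominate the digest, and enzyme blanks cannot reveal their effects.

Direct overlap is the first possibility. Cytidine and 5-methylcytidine give the same base fragments as their DNA counterparts, but their precursors are 244 and 258, each 16 mass units heavier and readily rejected by the first quadrupole. Methylcytidine shares its nominal precursor with 5hmdC, but gives 126 rather than 142. Ordinary in-source fragmentation removes the sugar rather than a single oxygen, and the amide column provides further separation. RNA is therefore unlikely to supply a meaningful part of either signal.

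Ion suppression need not cancel in the ratio, since dC and 5mdC can elute beside different ribonucleosides. Uncorrected, halving only the 5mdC response would halve the answer. However, each analyte's co-eluting labelled standard experiences the same suppression, so the correction occurs before the ratio is taken. Both amounts are also within the calibrated range.

Nuclear carryover affects what the number can be attributed to. If nuclear DNA were roughly 4% methylated and made up a quarter of the recovered DNA, it could supply all the 5mdC. That is possible in an enriched preparation and would need measuring before a claim about mitochondrial genomes themselves, but it does not alter the value for the fraction.

The result is 100 × 5/(495 + 5), or 1.0%. Report it as 1.0% 5mdC relative to dC plus 5mdC in the mitochondrial DNA-enriched fraction, using the mean and spread of the four preparations, with 5hmdC stated as below its detection limit.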